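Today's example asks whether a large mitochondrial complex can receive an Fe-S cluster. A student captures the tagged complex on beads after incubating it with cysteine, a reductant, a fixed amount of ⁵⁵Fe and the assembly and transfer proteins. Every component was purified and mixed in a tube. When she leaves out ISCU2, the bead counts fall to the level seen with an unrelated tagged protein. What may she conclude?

In living cells, we would be wary of this control. Removing ISCU2 there boosts iron import, which can raise bead counts despite cluster loss, so we would deplete the ligating subunits instead. Labs differ on how much that matters, and you should check total iron and control beads in your own work. But she has only purified components and a fixed iron supply. Nothing in her tube can import more. She should compare the counts above background as usual and conclude that iron loading requires ISCU2, as expected for a cluster.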